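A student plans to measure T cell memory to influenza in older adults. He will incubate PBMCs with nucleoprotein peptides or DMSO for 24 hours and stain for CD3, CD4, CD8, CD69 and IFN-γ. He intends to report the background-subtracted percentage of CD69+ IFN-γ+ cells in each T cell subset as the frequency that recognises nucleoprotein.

A hasty report could credit influenza specificity to cells that never recognised the peptides.

**1. Which other cells might be making IFN-γ?**

MAIT, γδ T and NK cells can be activated as bystanders. In vaccinated people's PBMCs given SARS-CoV-2 spike peptides, they are silent at eight hours, yet bystanders form most IFN-γ+ cells by 24. This has not been established for influenza peptides, so he should test his own assay.

**2. Would his gates and control remove them?**

The CD3 gate removes NK cells but keeps bystander T cells. Activated MAIT cells express CD69, so they pass that gate too. A response triggered by adding peptide is absent from the DMSO well and therefore survives subtraction.

**3. How should he decide on a protocol?**

He should add TCRγδ, Vα7.2 and CD161 antibodies for a few known responders at 24 hours. He then calculates DMSO-subtracted CD4 and CD8 responses twice, once as planned and once after discarding TCRγδ+ cells and Vα7.2+ CD161-high cells. Matching answers let him keep his protocol. A material gap means he should retain the exclusions or stimulate for eight hours.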